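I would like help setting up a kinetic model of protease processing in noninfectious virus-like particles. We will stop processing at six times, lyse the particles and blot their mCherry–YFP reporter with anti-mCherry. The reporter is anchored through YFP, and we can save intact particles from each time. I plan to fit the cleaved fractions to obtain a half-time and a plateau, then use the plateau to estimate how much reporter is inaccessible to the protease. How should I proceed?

Check the cleaved fractions from the YFP side before fitting anything. In lysates of particles carrying these reporters, anti-mCherry puts cleavage several-fold lower than anti-GFP does, while transfer-free mCherry release is more consistent with the higher estimate. An understated plateau would make your model count reporter that has been cut as inaccessible. Unequal band detection can also distort the curve's shape and hence its half-time.

Run a partly processed time point in two lanes, one for each antibody. At unsaturated exposures, calculate P/(P + U), the product signal over the combined product and uncleaved signals. A much lower mCherry value confirms the discrepancy in your hands. Then blot the whole series with anti-GFP, and permeabilize the saved particles to image mCherry release, including the late times that define the plateau.

Neither readout is an absolute standard, so present the fitted parameters as estimates. Let anti-mCherry illustrate the general rise over time, fit the anti-GFP series, and propose a large inaccessible pool only if release also indicates limited cleavage.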